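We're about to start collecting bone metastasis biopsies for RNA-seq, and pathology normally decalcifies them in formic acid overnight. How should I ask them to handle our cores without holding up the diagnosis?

Ask for a dedicated research core that skips decalcification, because overnight formic acid badly degrades RNA. Take the diagnostic cores first, then snap freeze yours within 30 minutes and hold it at −80 °C until sign-out, in case pathology needs it. A touch prep can confirm tumor.

If cores must be shared, ask pathology to separate soft fragments and clot into an undecalcified block. For hard pieces, request 6 to 24 hours in neutral buffered formalin, then 10% EDTA at pH 7.2 to 7.4 with agitation. Thin cores usually take one to three days, so diagnosis can start on the soft block. Check DV200 and use capture-based libraries for fixed material, ideally above 30%.

Label containers and requisitions "No acid, including surface decalcification," and ask radiology to target any soft tissue component.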